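Lock an uncertain part of a model, and the parts still free will bend to cover for it.

Fast probe microscopes trace molecules one line at a time, so movement frays their outlines. Software that insists on a stationary molecule must explain the fraying somehow, and reports tilts and shapes that were never there.

Chemists meet this when drawing energy curves through simulation results. If they permit only sampling noise, the curve has to treat every other discrepancy as real. It gives up its smoothness to chase them. Would you spot the equivalent at the seashore?

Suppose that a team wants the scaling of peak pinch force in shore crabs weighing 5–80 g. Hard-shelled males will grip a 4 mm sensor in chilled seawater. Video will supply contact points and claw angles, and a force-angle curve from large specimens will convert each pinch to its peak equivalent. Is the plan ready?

The locked part is the claw's best angle, and what bends is the scaling exponent. Small crabs must open wider. If that suits them better than the borrowed curve allows, their strength will be overstated and growth will seem to add too little force. Jaws in one leaf-cutter ant species appear to behave this way, which for claws is reason to check.

Because the optimum can move with size, a common correction can leave the exponent worse than before. The team should vary sensor thickness within size classes of at least eight crabs, model each class's claw anatomy, and fit its optimum. Unless those optima agree, each pinch should be divided by the fraction of peak on its own class's curve.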